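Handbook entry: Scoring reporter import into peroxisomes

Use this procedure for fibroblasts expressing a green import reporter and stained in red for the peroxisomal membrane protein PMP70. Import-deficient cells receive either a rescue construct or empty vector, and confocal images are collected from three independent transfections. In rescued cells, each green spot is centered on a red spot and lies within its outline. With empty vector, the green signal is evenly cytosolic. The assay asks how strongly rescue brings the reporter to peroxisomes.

1. Consider where the signal sits, because this decides the measurement. Intensity inside an organelle mask misses recruitment when a protein gathers in neighboring puncta, as vesicle cargo can. That arrangement calls for a proximity measurement. Here the green spots lie within the red outlines, and the control has no spots, so ordinary within-mask enrichment is appropriate.

2. Subtract the camera background and threshold the PMP70 channel with one rule for both groups. Using only the marker keeps reporter brightness from deciding what counts as a peroxisome.

3. For each cell, divide mean green intensity inside the mask by the mean in nearby cytosol. This adjusts for expression level. The nearby cytosol is a sound reference because no reporter puncta collect there.

4. Average the ratios within each transfection and compare the groups using those means, since cells on one coverslip are not independent replicates.

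5. Report a higher ratio as increased peroxisomal localization. The mask captures the accumulated signal, so no distance analysis is needed.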